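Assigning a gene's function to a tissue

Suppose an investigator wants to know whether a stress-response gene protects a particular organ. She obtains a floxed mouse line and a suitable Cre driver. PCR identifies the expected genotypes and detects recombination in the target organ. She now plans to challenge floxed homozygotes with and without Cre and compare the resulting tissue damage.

This design measures only the function that remains for Cre to remove. If the insertion has already silenced the gene, both groups are deficient, and an important gene appears dispensable. The Atf4 allele MGI:4360510 is a reported case: its loxP cassette disrupts the splice donor after exon 1. The protein evidence covers just one tissue in one colony, but presume it null until your stock shows otherwise.

The decisive check requires true wild types. Intercross heterozygotes without Cre, expose homozygous and wild-type littermates to an inducing stimulus, and measure protein in the target organ. Confirm stimulation with a marker independent of the gene. After subtracting background and normalizing for loading, calculate:

Retained expression = induced homozygote signal / induced wild-type signal.

Also sequence every insertion junction and inspect nearby splice sites.

Judge any shortfall against variation among wild types. Most alleles give a value near one, which supports the planned design if the mice are normal and Cre removes the protein. Intermediate values require wild-type controls throughout. Values near zero call for another validated allele or tissue-targeted knockdown.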